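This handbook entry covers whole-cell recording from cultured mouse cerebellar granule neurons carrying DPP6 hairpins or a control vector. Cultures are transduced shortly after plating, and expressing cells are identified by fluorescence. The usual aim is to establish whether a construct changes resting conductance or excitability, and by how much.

Most people would patch once the reporter brightens, around days 8–10. The neurons are still changing then, and age-matched controls cannot recover an undeveloped effect.

1. Schedule days 14–18 from plating, because knockdown changes conductance much more after the cells stabilise.
2. Confirm repetitive firing and steady resting potential and input resistance in controls, because dates alone cannot establish maturity.
3. Interleave conditions when measuring G = ΔI/ΔV, so that groups share the same ages.
4. Pilot unfamiliar protocols near days 10, 14 and 18, because the evidence for this timing is limited.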